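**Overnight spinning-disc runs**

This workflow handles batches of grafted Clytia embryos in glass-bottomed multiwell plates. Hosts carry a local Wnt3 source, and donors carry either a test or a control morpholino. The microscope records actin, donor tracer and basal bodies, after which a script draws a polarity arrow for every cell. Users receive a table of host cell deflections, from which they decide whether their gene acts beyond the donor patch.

1. Leave embryos uncompressed and acquire stacks deep enough for surface reconstruction, because flattened images conceal raised tissue.
2. Review the actin reconstructions before generating arrows. Flag bulges, radial rosettes and smooth boundaries wrapped in elongated cells, judged against ungrafted ectoderm. This matters most, because such poorly integrated grafts can become aboral poles whatever morpholino they carry, and the script will report the distant deflections as hits.
3. Pass only flush, unflagged grafts to the gene comparison. Tabulate the rest by treatment, since a morpholino may also impair healing.
4. Fill plenty of wells with matched controls, as a sporadic artefact can miss a small set.
5. Export circular means and spreads per embryo for the patch and its oral, lateral and aboral sectors. One overall deflection confuses radial poles with core polarity defects, which reverse only aboral neighbours.
6. Mark negatives beside the Wnt3 source as inconclusive, because it can mask reversal.
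7. Retest hits by single-blastomere injection at about 16 cells. The reference patterns are thinly supported, and real effects should persist in flat tissue.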